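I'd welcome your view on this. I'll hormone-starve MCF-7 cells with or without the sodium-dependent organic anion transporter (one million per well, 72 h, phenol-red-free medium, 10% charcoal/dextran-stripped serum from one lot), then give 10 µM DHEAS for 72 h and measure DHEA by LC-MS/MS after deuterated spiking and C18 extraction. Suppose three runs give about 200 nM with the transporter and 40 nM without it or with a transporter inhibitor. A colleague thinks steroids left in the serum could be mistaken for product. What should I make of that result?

I start with how much DHEA the serum could supply. Even unstripped adult human serum contains only roughly 5 to 30 nM, and stripping followed by tenfold dilution should leave well below 1 nM. To explain this result, it would have to supply an extra 160 nM only where the transporter is active. With one lot in every well, that is not credible.

The DHEAS itself is a more plausible source of background. Just 0.4% free DHEA in the stock, or equivalent hydrolysis during incubation or workup, would give 40 nM. DHEAS can also lose its sulfate in the ion source and mimic DHEA if the two are not chromatographically separated. These contributions should be similar across conditions, though, so they could raise the floor without creating the inhibitor-sensitive difference.

I also consider losses on plastic and C18, and ion suppression by the inhibitor. The deuterated standard corrects extraction and ionisation differences, while adsorption before spiking should be similar across wells. An inhibitor artefact would not explain the equally low value in cells lacking the transporter.

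I would read the result as transporter-dependent DHEAS uptake followed by intracellular desulfation, yielding about 160 nM additional DHEA, a plausible 1.6% of the starting concentration. This is net accumulation, since some DHEA may be metabolised further. Serum steroids do not undermine it. I would incubate and extract cell-free medium containing DHEAS before attributing the remaining 40 nM to the cells or treating fivefold as the true ratio of production.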